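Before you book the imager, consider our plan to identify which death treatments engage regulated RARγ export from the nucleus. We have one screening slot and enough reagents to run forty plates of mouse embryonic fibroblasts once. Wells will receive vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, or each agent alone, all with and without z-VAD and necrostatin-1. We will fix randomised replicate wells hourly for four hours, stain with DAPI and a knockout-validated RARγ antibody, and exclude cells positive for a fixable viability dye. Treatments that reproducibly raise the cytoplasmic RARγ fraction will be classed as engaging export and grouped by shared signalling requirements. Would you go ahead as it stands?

The knockout validation addresses antibody specificity, randomised replicates protect against plate position effects, and the single-agent wells should reveal whether cycloheximide alone shifts the ratio through protein turnover. Hourly sampling could miss a brief event, but is reasonable for a screen of sustained redistribution.

Reading a higher cytoplasmic fraction as regulated export, however, requires an intact nuclear permeability barrier. That is a safe assumption in healthy cells, but your treatments are designed to kill. TNF with cycloheximide or Smac mimetic activates caspases, which cleave nuclear pore components and lamins, allowing nuclear proteins to escape passively. This can occur well before the plasma membrane fails. Your viability dye reports only on the plasma membrane, so cells with leaky nuclei would pass the gate. DAPI would identify condensed or fragmented nuclei, but leakage can precede those changes.

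The inhibitors do not resolve this. If z-VAD abolishes the shift, it could have blocked either a signal for export or the destruction of the pores. Where z-VAD diverts cells into necroptosis, rescue by necrostatin-1 could likewise reflect prevention of downstream damage. Leakage would be reproducible and would sort treatments into convincing groups with shared signalling requirements. Even if export is real under one treatment, the others need not move RARγ by the same route.

I would not run it as it stands, because there is a serious risk of classing nuclear leakage as export, with no reagents left to distinguish them. Reassign some wells to matched leptomycin B arms for the death-inducing combinations, testing dependence on the exporter CRM1, and co-stain for a soluble, normally nuclear protein of similar size that is not a CRM1 cargo. A histone or lamin would be unsuitable because it can stay anchored in a leaky nucleus. Then book the slot, and call export where RARγ leaves, the marker stays and leptomycin B blocks the shift.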